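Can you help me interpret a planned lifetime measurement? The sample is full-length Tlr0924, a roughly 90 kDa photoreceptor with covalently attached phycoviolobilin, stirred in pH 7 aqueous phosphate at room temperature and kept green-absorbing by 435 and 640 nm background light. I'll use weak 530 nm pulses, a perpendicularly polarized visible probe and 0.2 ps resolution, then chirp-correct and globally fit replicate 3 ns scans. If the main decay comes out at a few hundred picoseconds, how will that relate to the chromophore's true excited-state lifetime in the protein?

The signal begins with whichever molecules absorb at 530 nm. Tlr0924 can carry some phycocyanobilin alongside phycoviolobilin, but 435 nm light drives the blue-absorbing forms forward, while 640 nm light returns the red-absorbing phycocyanobilin form to its blue-absorbing state. The pump therefore mainly selects green-absorbing phycoviolobilin. Weak pulses, stirring and background illumination limit multiple excitation and photoproduct accumulation.

The excited molecules can then rotate, which matters because a perpendicular probe measures population multiplied by 1 − r(t), where r is the anisotropy. A 90 kDa protein in water has a rotational correlation time of roughly 40 ns, longer if it is elongated or dimeric. Starting from an anisotropy of 0.4, tumbling changes the signal by only about 0.5% over 300 ps, and shifts the fitted lifetime by a similar fraction. Local motion would need to be large and on the same timescale as the decay to matter, which is unlikely for a covalently attached bilin packed in its pocket. Isomerization can redirect the transition dipole, but this mainly changes the photoproduct's amplitude.

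Finally, the excited population leaves through fluorescence, internal conversion or isomerization. The lifetime reflects the sum of all these rates, and molecules left as photoproduct appear as a long-lived component that global fitting can separate. Different protein conformations may give more than one decay, but these would be real lifetimes of subpopulations. Loss of stimulated emission together with excited-state absorption identifies a component as excited-state decay. A few hundred picoseconds also lies comfortably between the 0.2 ps resolution and the 3 ns window.

The main decay should therefore closely match the true excited-state lifetime of the dominant green-absorbing phycoviolobilin population, with a polarization bias of roughly a percent, or a few percent at most. It can be reported as that lifetime without a rotational correction.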